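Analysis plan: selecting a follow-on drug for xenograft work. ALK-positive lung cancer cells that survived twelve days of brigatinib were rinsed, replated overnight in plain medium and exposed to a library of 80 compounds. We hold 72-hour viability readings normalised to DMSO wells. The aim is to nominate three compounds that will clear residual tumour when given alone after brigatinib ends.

Each reading reflects the library compound plus any ALK inhibition that outlasted rinsing, so a hit could really be a combination effect. Whether brigatinib's effect lingers here is unknown. Before nominating compounds, we will repeat the replating and blot phosphorylated and total ALK at dosing, at readout and over two weeks, beside parental and continuously treated cells. At the earliest recovery, we will confirm that tolerance remains and retest hits with and without brigatinib. Compounds that still kill alone will advance. Those whose effect fades along with tolerance will be recorded as unresolved.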